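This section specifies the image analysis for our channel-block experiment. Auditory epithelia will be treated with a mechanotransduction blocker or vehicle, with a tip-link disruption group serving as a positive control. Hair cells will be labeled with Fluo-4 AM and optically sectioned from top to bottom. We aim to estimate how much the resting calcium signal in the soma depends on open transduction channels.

Outlining the whole soma, or its bright apex, is the usual choice, but either would understate the effect. Apical fluorescence persists without transduction, probably because organelles retain indicator, and a short incubation at room temperature only partly prevents this. The analyst will therefore sample longitudinal views between the cell's midpoint and the inside of its basal pole, shifting the upper limit down for every group if puncta intrude. Mean intensities will be divided by the vehicle average. The positive control should lose roughly half its signal; if it barely changes, we will inspect the sampled regions for puncta.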